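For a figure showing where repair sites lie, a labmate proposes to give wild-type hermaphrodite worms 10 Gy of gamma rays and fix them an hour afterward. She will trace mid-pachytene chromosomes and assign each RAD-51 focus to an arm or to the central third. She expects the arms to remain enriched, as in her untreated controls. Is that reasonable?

Yes. The arm preference fades at high exposures, vanishing at 60 Gy and reversing at 100 Gy, but it stays near normal through 30 Gy. At her 10 Gy, she can expect close to four fifths of foci on the arms.

If she needed a specific number of foci, she would have to check her yield, which falls below break predictions and differs across labs. Her figure concerns only their distribution, at a dose that preserves it. She should proceed with 10 Gy as planned.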